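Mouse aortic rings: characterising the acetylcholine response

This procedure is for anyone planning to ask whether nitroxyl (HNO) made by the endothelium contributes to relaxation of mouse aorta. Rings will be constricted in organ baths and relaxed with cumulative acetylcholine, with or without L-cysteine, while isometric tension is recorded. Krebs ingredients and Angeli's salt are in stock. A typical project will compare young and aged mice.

1. Prepare Krebs containing EDTA for all age groups. In healthy rat mesenteric arteries, leaving out the chelator makes 3 mM cysteine ineffective against the HNO donor Angeli's salt, even with only five minutes between the additions. EDTA restores the effect, probably by binding trace metals. Take about 26 µM as an adjustable starting value, because it comes from convention.

2. Validate the assay in aorta. The rescue seen in rat mesenteric arteries is not established for mouse vessels or endogenous HNO. Constrict paired rings to similar tone, give one 3 mM cysteine and the other vehicle, wait five minutes, and record complete Angeli's salt curves.

3. Repeat that validation in each group, in the buffer you will actually use. A control does not transfer between groups: without EDTA, cysteine works in mesenteric arteries from diabetic rats while failing in those from healthy rats.

4. Examine both potency (pEC50) and maximal relaxation. A decrease in either is inhibition. If neither decreases, the assay is overlooking a known HNO donor, and an unchanged acetylcholine curve could not exclude HNO. Good relaxation to Angeli's salt alone is insufficient, because that persists when the cysteine test fails.

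5. Run full acetylcholine curves with and without cysteine under the validated conditions, and again assess both parameters. Inhibition takes different forms. In rat carotid arteries with other relaxation pathways blocked, for instance, cysteine reduces the acetylcholine maximum without clearly shifting the curve.

6. Report inhibition as consistent with HNO involvement. Cysteine also inhibits sulfide donors in rat mesenteric arteries, even with EDTA, so it cannot identify the mediator conclusively.

7. Check the buffer recipe before drawing on older records, because it determines what a negative result means. Keep any clear inhibition obtained without EDTA. Mark chelator-free negatives that lack their own positive control as inconclusive, and repeat the ones your project depends on.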